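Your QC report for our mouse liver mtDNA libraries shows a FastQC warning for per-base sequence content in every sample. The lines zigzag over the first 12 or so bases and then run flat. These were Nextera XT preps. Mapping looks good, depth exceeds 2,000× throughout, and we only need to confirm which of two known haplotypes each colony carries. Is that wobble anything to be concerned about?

No, that wobble is normal for Nextera XT libraries. The Tn5 transposase that fragments the DNA has a mild sequence preference at its insertion sites. Because every read begins at one of those sites, base composition is uneven for the first dozen or so positions. FastQC expects random starts, so it flags nearly every library made this way.

Those bases are real mouse sequence, correctly read, so there is no need to trim them. Ordinary adapter trimming is enough, and your depth shows that the bias hasn't left any gaps.

Go ahead and check the positions that distinguish your two haplotypes, either in the variant calls or by opening the BAM files in IGV. Nearly all reads should carry one allele at each site, with every site pointing to the same haplotype. A few disagreeing reads, around 1% or less, are usually just background. The standard mouse reference is from C57BL/6J, so a colony with that haplotype will show few or no variants, and an empty variant list would be a valid result.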